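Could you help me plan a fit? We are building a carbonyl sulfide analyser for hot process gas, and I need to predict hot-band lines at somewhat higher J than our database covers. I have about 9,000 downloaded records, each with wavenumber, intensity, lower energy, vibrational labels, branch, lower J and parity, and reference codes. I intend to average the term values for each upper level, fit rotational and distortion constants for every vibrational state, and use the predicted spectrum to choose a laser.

Your records have no independent upper J, so every point in your fit will be placed by a branch letter. Even a standard database can have that letter wrong on many lines with correct positions, intensities and lower states. Neighbouring levels lie about 2BJ apart, which for B near 0.2 cm⁻¹ is 16 cm⁻¹ at J = 40. Misfiled values would spoil your constants, and medians fail when they dominate a group. I do not know whether your molecule is affected, so find out first.

1. Follow the reference codes to the parent list. Mark positions as empirical or purely calculated, and put incomplete assignments aside.

2. Bring both lists to the same temperature and abundance convention. Pair lines on exact lower assignment, position within 0.005 cm⁻¹ and intensity within a factor of two. Keep branch, upper J and upper parity out of the match, since they are under test. Tighten and loosen the limits to see that pairs stay unique and stable.

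3. Count agreeing, differently labelled and unmatched lines. If mislabelling is negligible, use the labels as supplied.

4. For each conflict, test which allowed trusted level, at J″ − 1, J″ or J″ + 1, equals E″ + ν. This also works without the parent. Read some raw records to rule out your parser, then store corrected branches and parities beside the originals. Exchanging Q with P or R flips the inferred e/f parity.

5. Join to the trusted levels on corrected labels, with no wavenumber cut. Plot absolute residuals logarithmically against wavenumber, before and after, marking strong and weak lines. Label errors should disappear from both. Record relabellings, remaining differences and unmatched lines separately.

6. Average only empirical term values. Fit E = G + BJ(J + 1) − D[J(J + 1)]² for each unperturbed vibrational state and parity, then subtract lower energies to predict your lines. Allow for growing uncertainty beyond the fitted J range when choosing the laser.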